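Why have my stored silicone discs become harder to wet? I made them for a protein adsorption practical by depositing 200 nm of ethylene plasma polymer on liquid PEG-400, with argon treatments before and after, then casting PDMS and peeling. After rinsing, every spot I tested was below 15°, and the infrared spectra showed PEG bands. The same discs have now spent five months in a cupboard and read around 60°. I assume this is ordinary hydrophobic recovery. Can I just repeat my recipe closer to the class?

Yes. Ageing is the sensible reading, and a fresh batch is the sensible remedy.

This process does have a fabrication failure that causes poor wetting. When the PEG is more than roughly 50 μm deep, the skin fails to close or survive casting, probably because its wrinkles cannot reach the dish floor for support. The face is then essentially bare silicone, near 115°, from the moment it is peeled.

Your discs were below 15° at every tested spot after rinsing, and they showed PEG bands. The skin therefore transferred, and there is no reason to rework how you prepare the liquid. A rise to around 50–70° over months is expected for these surfaces, probably because siloxanes migrate to the face.

I would prepare for the class this way.

1. Schedule the new batch for the week before the practical, since strong wetting lasts at least a week.
2. Use the same dishes and prepare the PEG exactly as you did before.
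3. Keep the argon treatments and the 200 nm deposit unchanged.
4. Cast, cure, peel and rinse as usual.
5. Measure water contact angles at several spots on a spare disc, with plain PDMS as a reference. Use the same drop volume and reading time throughout, because fresh surfaces can absorb droplets.
6. Check that the PEG bands near 2860 and 3100–3650 cm⁻¹ resemble those in your original spectra.
7. Label the discs with their peeling date, and give students discs of the same age so that their adsorption results are comparable.

The course of the change between the first week and several months is not well established. If you would like to prepare further ahead next year, keep some spares in that cupboard and measure one each week to find your own usable storage time.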